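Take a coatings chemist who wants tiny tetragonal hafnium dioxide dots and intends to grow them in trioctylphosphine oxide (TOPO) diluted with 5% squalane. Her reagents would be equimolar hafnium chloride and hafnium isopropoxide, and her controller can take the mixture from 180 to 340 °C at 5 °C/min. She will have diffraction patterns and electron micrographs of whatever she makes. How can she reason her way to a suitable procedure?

Most people would mix, then heat. Yet in undiluted TOPO that ramp yields monoclinic rods, whereas adding the premixed powder at 340 °C yields approximately 4 nm dots, which diffract as tetragonal, though cubic remains possible. Final temperature therefore cannot specify the product. Should her blend behave likewise, ramping would fail, so she must compare both routes, using a shielded hood, identical reagents and holds, and internal temperature logs. Since high-resolution imaging can make dots monoclinic, X-ray diffraction must judge. She keeps ramping if both give dots lacking monoclinic peaks, and switches if only hot addition does.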